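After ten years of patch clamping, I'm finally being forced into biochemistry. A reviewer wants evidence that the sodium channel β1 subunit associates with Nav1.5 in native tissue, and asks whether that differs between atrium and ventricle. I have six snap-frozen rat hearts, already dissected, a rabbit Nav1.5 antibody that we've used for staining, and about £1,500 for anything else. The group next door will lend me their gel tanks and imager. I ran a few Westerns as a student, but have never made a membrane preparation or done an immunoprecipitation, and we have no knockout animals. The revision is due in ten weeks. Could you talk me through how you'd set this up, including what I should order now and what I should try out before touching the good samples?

I'd immunoprecipitate Nav1.5 and blot for β1. Order a knockout-validated β1 antibody, protein A magnetic beads, rabbit IgG, a conformation-specific secondary to hide antibody chains, protease inhibitors, Triton, a BCA assay and 4–15% gels. If the budget allows, add a small vial of a second β1 antibody to a separate epitope, ideally so that one targets the unglycosylated intracellular tail.

Spend three weeks practising on spare hearts. First confirm that your antibody precipitates Nav1.5 (about 250 kDa) and that you can detect β1 (35–40 kDa), checking specificity with transfected versus untransfected HEK cells.

Keeping everything cold with inhibitors, homogenise 50–100 mg in buffered sucrose, clear at 1,000 g for ten minutes, then pellet membranes at 100,000 g for an hour. Solubilise for an hour in Tris-buffered saline with 1% Triton, clarify and save 5% as input. Incubate 0.5–1 mg overnight with 2–5 µg antibody or IgG, add beads for an hour and wash four times. Elute in reducing sample buffer at 37°C for 30 minutes, because boiling aggregates Nav1.5, and use wet transfer. If β1 is lost, try digitonin or the reverse pull-down, with proximity ligation on sections as your fallback.

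Run the real samples by week seven. Atria will be limiting, so you may need three pools of two hearts, with ventricles pooled identically. Compare β1 per precipitated Nav1.5 on the same blot, expecting to resolve only large differences. Save some eluate to check any chamber difference or missing band with the second antibody, since one antibody might recognise differently glycosylated pools of β1 unequally.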